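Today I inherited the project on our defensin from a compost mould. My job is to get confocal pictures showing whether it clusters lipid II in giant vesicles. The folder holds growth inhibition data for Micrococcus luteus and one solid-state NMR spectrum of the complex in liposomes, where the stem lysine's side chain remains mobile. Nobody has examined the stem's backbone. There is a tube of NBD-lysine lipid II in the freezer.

That tube is tempting, but a side chain can keep moving while the backbone beneath it is held rigid. I therefore have no evidence that the stem is free. If the defensin uses it, the dye could block binding or subsequent assembly, and I would misread uniform vesicles as a real negative.

I will put the dye at the tip of the lipid tail instead. I need to phosphorylate omega-azido undecaprenol and convert it with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. My click mixture will be 0.1 mM azido-lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol, kept dark overnight at room temperature. After DEAE cellulose and a phosphate assay, I can image DOPC vesicles at about 0.4 mol% probe, with and without defensin.

Since the precedent is a single ligand, I will run the freezer probe alongside. Before believing either, I want atomic force microscopy of bilayers holding 1 mol% unlabelled lipid II, plus controls holding none.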